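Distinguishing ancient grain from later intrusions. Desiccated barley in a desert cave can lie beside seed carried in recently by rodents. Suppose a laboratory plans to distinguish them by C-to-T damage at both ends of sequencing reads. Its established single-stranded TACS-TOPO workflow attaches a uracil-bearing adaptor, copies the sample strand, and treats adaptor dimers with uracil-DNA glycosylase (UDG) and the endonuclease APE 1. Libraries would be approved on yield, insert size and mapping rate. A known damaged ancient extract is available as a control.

All three approval criteria can be met by a library that has lost half of the required evidence. With ancient DNA, this form of TACS-TOPO eliminates the C-to-T rise at 3′ ends and leaves the 5′ rise standing. The earlier copying step offers no protection. Old grain could consequently fail a rule that demands damage on both sides.

Libraries intended to display damage need a different first adaptor and no UDG or APE 1. Have the uracil near the adaptor's 5′ end replaced by a dSpacer, a stable residue that carries no base. The oligonucleotide should be short, phosphorylated at its 5′ end and HPLC-purified. Ligate in 25 µL using 1 µL of a 25 µM stock, and make the complementary strand with Taq polymerase. For amplification, choose a polymerase able to read through uracil, and precede denaturation with five minutes at 72°C. Both damage signals then survive, with little change in yield or mapping rate. Adaptor dimers are more troublesome at very low input, so inspect single-grain libraries on a gel.

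A laboratory wishing to audit its established workflow can do so with the control extract. Carry one uracil-adaptor library to the point just before digestion, divide it, and treat only one portion. Sequence both at low depth and graph substitutions against distance from each end. Loss confined to the treated portion calls for dSpacer without enzymes. Equal retention in both permits continued digestion. Absence from both calls for a review of read trimming and comparison with a dSpacer library. That last branch matters because enzyme cutting at sample uracils is only the leading explanation, and the adaptor itself might influence how ends are captured or trimmed.

Spend only control material on such an audit, and prepare the cave barley with dSpacer and neither enzyme.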